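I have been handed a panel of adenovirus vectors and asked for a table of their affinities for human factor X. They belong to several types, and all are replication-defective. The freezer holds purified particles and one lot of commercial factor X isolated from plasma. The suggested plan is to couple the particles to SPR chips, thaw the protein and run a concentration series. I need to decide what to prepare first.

My first thought is that any impurity in a single lot would cancel across the panel. That only holds if every vector responds to it equally. Plasma preparations can bring along active factor Xa, and only some adenovirus types are affected, so my table could confuse sensitivity to Xa with affinity. Neither a tidy gel nor a successful pilot on one vector would rule that out.

The first job is therefore to inactivate Xa in all the protein I will use. I will add GGACK to a final 125 µM and keep the tube on ice for 30 minutes. It attaches covalently at the protease active site, away from the Gla domain that binds hexon. Next I will dialyze the protein and vectors separately in the cold against the same calcium-containing buffer, clearing spare inhibitor and matching the solutions. Only then will I read the concentration and make dilutions.

This precaution comes from bench experience, with no established error size. To see its effect here, I will reserve a mock-treated portion and compare the two on unused surfaces of each vector.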